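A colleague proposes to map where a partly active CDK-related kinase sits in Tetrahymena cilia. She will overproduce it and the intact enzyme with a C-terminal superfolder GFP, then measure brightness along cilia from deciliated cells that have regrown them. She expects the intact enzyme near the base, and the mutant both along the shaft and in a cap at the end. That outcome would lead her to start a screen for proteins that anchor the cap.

Her images will come from an abundant protein joined to a label, and the label can matter for a mutant while making no visible difference to the wild type. This happens with one N-terminally tagged Tetrahymena kinase: its weakened form occupies the shaft with mCherry but shows tip enrichment only with GFP. Her own fusion needs testing, and a shared label does not provide that test.

My review asks for mutant and intact versions bearing an unrelated monomeric fluorescent protein, with the same promoter, linker, terminus and host strain. She should establish that the new intact fusion is active, then trace all four from base to tip at comparable abundance.

Shaft signal and cap need separate verdicts, since one may persist without the other. A lost cap should be reported as tag-dependent, without declaring either image correct. Staining the untagged mutant at that abundance would be worth trying next, with cells lacking the antigen to reveal tip background.

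I recommend reporting the shared features and holding the screen until the cap has support beyond one fusion.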